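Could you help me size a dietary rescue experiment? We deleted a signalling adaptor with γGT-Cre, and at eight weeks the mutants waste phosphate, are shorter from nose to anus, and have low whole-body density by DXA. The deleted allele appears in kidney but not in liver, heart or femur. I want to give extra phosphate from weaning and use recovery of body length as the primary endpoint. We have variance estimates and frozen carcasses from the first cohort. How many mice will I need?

Your only skeletal PCR sample is femur, yet your endpoint mostly measures the vertebral column. Vertebrae come from somites and limb bones from lateral plate mesoderm, and γGT-Cre can recombine in spine while sparing long bone. Phosphate given at weaning will not undo congenitally fused vertebrae, so a successful renal rescue could look like a failure.

Before choosing numbers, do the following.

1. Radiograph the stored mutants and controls, including those that look normal. Count wedged or fused vertebrae and curled tails by genotype, and score new litters from birth.
2. Run excision PCR on lumbosacral spine from several mutants, alongside kidney and femur. Include ear to screen for germline deletion.
3. If the spine is positive or malformed, make femoral length or density your primary endpoint. If it is negative and normally formed, body length is reasonable.

Spinal activity is documented for just one floxed gene, so let your carcasses decide.

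For 80% power at a two-sided 5% level, you need roughly 16 × (SD/difference)² mutants per diet, using the chosen endpoint's SD and the smallest worthwhile recovery.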